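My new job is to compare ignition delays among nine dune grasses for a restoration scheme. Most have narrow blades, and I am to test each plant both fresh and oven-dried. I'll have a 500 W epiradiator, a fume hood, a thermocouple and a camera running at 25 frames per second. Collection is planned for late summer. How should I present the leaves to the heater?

Whatever I choose will set the strength of the exposure, and these specimens need very little energy to respond. An overwhelming challenge squeezes everyone's response times against zero, while one that's too feeble produces no response. Differences are visible only in between.

Simply dropping the blades on the disc would put me at the overwhelming end, especially with the dried ones. The nine species would look alike, and I could also misjudge how much drying matters, because a delay can't fall below zero.

Since fine grass can ignite instantly in contact with a 500 W disc, I'll hold it clear, on 2-mm wire mesh about 1 cm up. I want 370–400 °C at the empty mesh and a steady vertical airflow of 0.1 m/s, conditions that give grasses roughly 1–4 s. Each sample will be 0.2 g of 2-cm segments. First I'll try the extremes. The thinnest dried leaves must take clearly longer to light than I take to place them, or the mesh goes up. The thickest fresh ones must still flame, or it comes down. That height then stays for the whole series.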